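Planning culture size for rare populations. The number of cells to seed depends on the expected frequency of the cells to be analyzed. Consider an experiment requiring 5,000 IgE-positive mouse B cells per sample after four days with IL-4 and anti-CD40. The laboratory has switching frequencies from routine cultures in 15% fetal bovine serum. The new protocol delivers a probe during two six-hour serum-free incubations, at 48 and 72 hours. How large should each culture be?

Routine frequencies will overpredict the yield unless serum's glucocorticoids are replaced. These hormones support IgE switching, and even two short absences reduce it, although IgG1 stays almost constant. Include about 100 ng/mL corticosterone or dexamethasone in both incubations to restore IgE without introducing protein. In a pilot with matched washes, adjust the dose until the IgE-positive fraction equals that in continuous serum. Then divide 5,000 by that fraction, and divide again by the number of analyzable cells recovered per cell seeded.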